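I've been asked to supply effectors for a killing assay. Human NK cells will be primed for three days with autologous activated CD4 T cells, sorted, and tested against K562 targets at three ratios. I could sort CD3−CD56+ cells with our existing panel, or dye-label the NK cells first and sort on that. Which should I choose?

I'd be sorting on a protein's absence after days beside cells rich in it. Molecules can end up on bystanders, as when secreted antibody drifts between single-cell capture particles and makes non-secretors look positive. My bystanders are NK cells, and those most engaged with T cells probably risk rejection most. I could end up testing poorly primed leftovers and misjudging the priming.

I'll use the dye. Around 6–40% of NK cells pick up CD3 in such cultures, and dim CD4 appears too. I'll apply CFSE before mixing, controls included, then disperse conjugates with EDTA and sort live, labelled singlets with NK markers. Dim CD3 and CD4 stay in, and only events as bright as that well's T cells go.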